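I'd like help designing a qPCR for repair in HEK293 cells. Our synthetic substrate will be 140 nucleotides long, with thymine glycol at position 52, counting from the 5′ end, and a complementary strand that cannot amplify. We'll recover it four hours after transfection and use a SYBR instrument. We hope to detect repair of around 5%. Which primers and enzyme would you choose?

Your two populations differ only by an impediment to copying. In any such measurement, the smallest detectable amount depends on how often the impediment fails, because each escape looks like a true positive. Thymine glycol fails fairly often. Put a primer several bases before it, and wholly unrepaired DNA appears about 6% repaired, which is more than the effect you want.

The better placement is known from experience and would be hard to guess. Let the primer lie across the lesion and finish one base past it. For you, that means an A opposite position 52 and the 3′ base opposite 51. This can give five to six cycles of discrimination, more than stopping before or at the lesion, possibly because the final pair is distorted. Evidence across sequences is thin, so also try ends opposite 53, 52 and 50 on pure damaged and undamaged templates.

Choose non-proofreading Taq, because a proofreader leaves a gap of roughly one cycle. Normalise to a lesion-free amplicon on the same molecule and to an undamaged control to get the apparent fraction, f. Then measure background, b, on untreated damaged substrate, and report (f − b)/(1 − b).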